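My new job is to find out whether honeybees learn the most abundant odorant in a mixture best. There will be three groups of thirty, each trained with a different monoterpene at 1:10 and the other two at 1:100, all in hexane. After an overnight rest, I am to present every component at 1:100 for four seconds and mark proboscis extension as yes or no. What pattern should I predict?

Using one test concentration seems fair, but it is still a strong prompt, and my score has only two values. Whenever a little of something produces the full outcome, having much more of it adds nothing visible. I remember this from screens for inhibitors of bacterial secretion, where a reporter gene stays bright with secretion halved, probably because only a drastic block turns it down.

My reporter is the proboscis, and the partial loss is the poorer memory for a minor component. At 1:100 that memory is probably quite sufficient. So I predict responses close to the blend's for all components in all groups, and I would be tempted to conclude, wrongly, that abundance makes no difference.

Unequal learning can stay hidden at either training concentration, so I need to go tenfold below the weaker one. I will test all three odorants at 1:1000 before moving up to 1:100 and 1:10. First I will make sure that spare bees can learn and discriminate each at 1:1000. At that level, only each group's dominant odorant should keep pace with the blend.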